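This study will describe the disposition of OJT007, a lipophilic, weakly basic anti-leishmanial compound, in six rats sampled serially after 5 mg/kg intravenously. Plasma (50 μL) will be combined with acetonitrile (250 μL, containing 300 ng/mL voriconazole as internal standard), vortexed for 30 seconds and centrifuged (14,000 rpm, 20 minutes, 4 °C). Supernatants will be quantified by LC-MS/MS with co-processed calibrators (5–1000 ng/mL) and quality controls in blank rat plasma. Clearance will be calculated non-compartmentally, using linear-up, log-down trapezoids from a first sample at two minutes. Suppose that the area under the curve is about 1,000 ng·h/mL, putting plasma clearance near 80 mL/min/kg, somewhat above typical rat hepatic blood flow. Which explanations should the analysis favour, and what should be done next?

I get 5 L/h/kg, or about 83 mL/min/kg, from that dose and area, against rat hepatic blood flow of roughly 55–70. If that number proved wrong despite passing quality controls, where would exposure have gone missing?

My first thought is the protein pellet, since a lipophilic base may be highly bound. But five volumes of acetonitrile should denature the proteins and dissolve such a compound well. More decisively, the calibrators undergo the same precipitation in the same matrix, so any proportional loss cancels. Study samples would need recovery roughly a quarter lower than spiked plasma, and reversible binding gives me no reason to expect that.

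The controls cannot see what happens before the plasma reaches the bench. Drug left in the dosing line, or degraded after collection, would inflate clearance. A loss of around a quarter would again be needed, which is conceivable, although nothing here points to it. Missing the first two minutes should matter little with back-extrapolation, provided early samples above 1,000 ng/mL are diluted into range.

The likelier mistake is interpretive, because I am comparing plasma clearance with blood flow. Lipophilic bases often enter red cells, and a blood-to-plasma ratio of 1.5 would turn 83 into a blood clearance of about 55 mL/min/kg. Hepatic flow itself also varies enough to make this modest excess weak evidence for another eliminating organ.

I would accept the clearance as really high and favour rapid hepatic metabolism, possibly with red-cell partitioning, ahead of extrahepatic elimination and well ahead of extraction loss. I would next measure the blood-to-plasma ratio, checking stability in the same fresh blood and assaying the dosing solution. Hepatocyte turnover and urinary recovery would follow, with other tissues investigated if blood clearance still clearly exceeds liver flow.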